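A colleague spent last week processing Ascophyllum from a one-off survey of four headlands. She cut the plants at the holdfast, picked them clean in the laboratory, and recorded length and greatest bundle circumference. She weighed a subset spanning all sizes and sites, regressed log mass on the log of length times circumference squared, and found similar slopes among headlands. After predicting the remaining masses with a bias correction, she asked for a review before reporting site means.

**Review.** The analysis can go ahead as it stands. Greatest circumference causes trouble when attached plants are revisited where mussels settle: shells swell the bundle, and pulling apart threaded shoots destroys tissue due to be remeasured. That calls for measuring girth 2–3 cm above the holdfast. Here, the plants were cut and cleaned before measurement, so the tape enclosed only seaweed and no later census depends on them. Basal girth would merely add scatter. She should keep her predictor and report the means with their uncertainty.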